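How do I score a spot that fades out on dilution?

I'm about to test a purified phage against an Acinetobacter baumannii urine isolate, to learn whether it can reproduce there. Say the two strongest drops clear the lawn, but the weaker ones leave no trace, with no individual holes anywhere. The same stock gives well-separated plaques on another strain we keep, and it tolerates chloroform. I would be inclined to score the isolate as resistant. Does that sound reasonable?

Accepted answer: That plate would leave the question open. Clearing alone doesn't prove reproduction, yet in A. baumannii some phages that clear without making plaques do reproduce in liquid. Find out whether yours can outgrow repeated dilution.

Seed triplicate 6 ml LB cultures with 60 µl of the isolate grown overnight, and add phage to 10^4 plaque-forming units per ml. You also need a tube without bacteria, one without phage, and one pairing the phage with your plaque-forming strain. Keep everything at 37°C and 180 rpm for three days, moving 60 µl into 6 ml fresh LB after days one and two. Finish with chloroform and titrate on the plaque-forming strain.

Leftover input accounts for roughly one unit per ml at most. If your replicates greatly exceed that and the bacteria-free tube, while the phage-free tube gives no plaques, score "replicates in liquid". That score makes no claim about suppressing growth. Often the phage simply disappears. When it does so while flourishing on the known host, score "no infection detected".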